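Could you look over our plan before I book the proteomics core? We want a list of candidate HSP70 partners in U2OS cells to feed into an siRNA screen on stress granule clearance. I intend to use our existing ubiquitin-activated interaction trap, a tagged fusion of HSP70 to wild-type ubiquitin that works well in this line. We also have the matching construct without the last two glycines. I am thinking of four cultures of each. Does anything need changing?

A list like this comes from covalent capture. The cell's enzymes activate the ubiquitin on your bait, it becomes joined to a nearby protein, and the two are purified together. The version without the terminal glycines (ΔGG) cannot form that bond, so it shows what you recover without trapping.

The choice of ubiquitin can ruin this experiment when the bait is HSC70. In U2OS cells, that chaperone returns hardly any significant partners with the wild-type form and needs the K48R substitution to return hundreds. An untried bait or cell type would also call for piloting both forms. Your bait, though, is HSP70, in U2OS, in a construct that already works. K48R gives no detectable increase in partner count for that combination, so there is no reason to spend time recloning.

I would proceed as follows.

1. Grow four independent cultures each of the trap and the ΔGG control, handling them in pairs under identical conditions.
2. Blot a little of each lysate for the tag. Look for comparable bait levels, with a ladder of larger conjugates in the trap lanes.
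3. Purify from equal amounts of protein using your established protocol, with the same stringent washes throughout.
4. Digest the samples together and randomize their injection order, so that instrument drift does not track with construct.
5. Test each protein for enrichment in the trap over ΔGG, at a false discovery rate chosen beforehand.
6. Check that familiar HSP70 partners appear, then rank the significant proteins by enrichment and consistency to choose your siRNA targets.

Keep the wild-type HSP70 construct and book the core for all eight samples.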